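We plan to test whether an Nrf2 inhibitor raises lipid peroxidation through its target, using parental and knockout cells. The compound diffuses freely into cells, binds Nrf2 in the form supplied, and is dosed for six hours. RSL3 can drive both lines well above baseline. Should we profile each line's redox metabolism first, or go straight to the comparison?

A saturated signal is the usual fear, but RSL3 shows that you have headroom. More interesting is that your deletion alters cell chemistry as well as removing a target. If a drug relies on that chemistry to become active, the knockout can look unresponsive simply through being underdosed. Pt(IV) prodrugs need reduction, so Nrf2 loss may slow their release and exaggerate target dependence. Labs disagree about this, so anyone using them should check with free cisplatin and direct measurements of uptake and release.

Your compound, though, binds as supplied, and has no activation step to be slowed. Go straight to the comparison. Run vehicle, inhibitor and RSL3 in both lines, report baselines beside fold changes, and take a response lost in the knockout as support for Nrf2 dependence.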